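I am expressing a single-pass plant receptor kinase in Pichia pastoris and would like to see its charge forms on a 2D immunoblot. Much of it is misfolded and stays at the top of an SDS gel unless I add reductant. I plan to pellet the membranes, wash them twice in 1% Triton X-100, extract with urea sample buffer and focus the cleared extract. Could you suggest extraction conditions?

First, drop the Triton washes. They can enlarge membrane-anchored, disulfide-linked aggregates until focusing buffer no longer dissolves them, leaving your kinase in the discarded pellet. Rinse without detergent, or skip washing. Mix the membranes directly with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature, then spin at 16,000 × g for 45 minutes at 20°C. Evidence for this effect is limited, so check your kinase by blotting equal proportions of supernatant and pellet, boiling the latter in 4% SDS with DTT.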